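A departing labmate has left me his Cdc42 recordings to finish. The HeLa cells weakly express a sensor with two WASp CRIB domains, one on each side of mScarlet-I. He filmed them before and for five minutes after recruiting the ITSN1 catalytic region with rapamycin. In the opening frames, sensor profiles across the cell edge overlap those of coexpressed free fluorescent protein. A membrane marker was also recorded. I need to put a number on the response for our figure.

Relocation data measure a shift from cytosol to membrane, so the available response depends on where the sensor starts. That becomes a concern when two WASp CRIB domains are directly adjacent, because they occupy the membrane at rest even with weak expression. Seeing two copies on his plasmid map made me think of it.

Here, though, the fluorescent protein separates the copies, and the resting profiles match free protein. Separation only partly prevents prelocalization in general, but those profiles settle the matter for these cells. The sensor starts in the cytosol, and I can use the recordings as they are.

I will draw a cytosolic region in each cell, subtract background, and average the baseline frames and the final frames separately. The response is 100 × (1 − after/before). A loss of about a fifth would be normal for this format, so I expect most fluorescence to stay put. Once I have confirmed a rising membrane-to-cytosol ratio and steady outlines in the marker channel, I will plot the values.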